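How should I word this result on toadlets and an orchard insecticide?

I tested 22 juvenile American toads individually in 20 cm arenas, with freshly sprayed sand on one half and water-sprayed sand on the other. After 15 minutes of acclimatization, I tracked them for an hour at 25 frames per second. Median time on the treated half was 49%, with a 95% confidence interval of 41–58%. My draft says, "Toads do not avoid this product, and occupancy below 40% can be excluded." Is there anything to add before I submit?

Both claims go beyond your data. I would write, "No avoidance was detected during the one-hour observation, which was too short to establish whether the product is avoided."

Even after acclimatization, some toads stay motionless for the first hour. Avoidance may also depend on where they eventually settle. A product can thus give about 50% early on, although toads spend only a quarter or less of the whole day on it. Your interval concerns the hour you watched and puts no floor under later occupancy. Adding toads or frames cannot fix that.

To answer your question, repeat the experiment as follows.

1. Film for about 24 hours, with infrared illumination in the dark phase. This is the change that matters most.

2. Reduce the scoring if storage or labour is a problem. A position every 15 to 60 minutes gives nearly the same mean, although a borderline effect may lose significance.

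3. Ignore a 2.5 cm strip at the boundary. For each toad, compute 100 × treated time / (treated time + clean time).

4. Test those values against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate if you add products. Keep your sample size, since individuals vary widely, and follow up any trend.

5. Verify that the animals visited both halves, and plot occupancy by hour and cumulatively. Extend the recording if the estimate has not stabilized.

6. If you track continuously, divide the distance travelled on each half by the time spent there. More movement per hour on treated sand fits a reluctance to rest there, but is not independent proof.

Step 5 matters because the evidence for this advice is limited to one species on sand. The shortest adequate test is unknown, and time of day may contribute as well as elapsed time. If you do find avoidance, it may be weaker on natural soil and would not show that orchard toads are protected.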